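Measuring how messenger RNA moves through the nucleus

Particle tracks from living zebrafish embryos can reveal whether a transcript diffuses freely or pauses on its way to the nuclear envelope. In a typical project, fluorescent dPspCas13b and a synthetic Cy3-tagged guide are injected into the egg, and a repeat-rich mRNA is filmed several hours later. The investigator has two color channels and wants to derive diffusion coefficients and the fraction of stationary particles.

A hasty analysis may report the motion of objects that are not the mRNA. If the guide cannot support labeling, the dye still fluoresces, and tracking software will follow nonspecific Cy3 spots or protein aggregates.

The decisive precaution comes when the guide is ordered. Its two ends are not equivalent, because Cas13 has to recognize the direct repeat. Cy3 at the repeat's 3′ terminus can prevent dPspCas13b labeling altogether, while the same dye at the spacer terminus gives better contrast than bare RNA. This warning has a slender experimental basis and may not extend to other chemistries.

Accordingly, specify Cy3 at the 5′ spacer end, an unaltered repeat and a free 3′ hydroxyl, with HPLC purification. Any 2′-O-methyl phosphorothioate belongs on the three outermost spacer nucleotides. For RfxCas13d, the corresponding end is 3′.

Combine about 5.6 µM dPspCas13b with 8.4 µM guide and inject about 1 nL. Verify the design against unmodified and non-targeting guides and by single-molecule FISH. Then track nuclear particles in the protein channel, omitting the larger nucleolar aggregates.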